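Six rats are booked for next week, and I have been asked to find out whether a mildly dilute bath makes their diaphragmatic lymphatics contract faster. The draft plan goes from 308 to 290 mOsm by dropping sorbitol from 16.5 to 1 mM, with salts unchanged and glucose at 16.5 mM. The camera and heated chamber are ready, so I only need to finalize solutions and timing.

Withdrawing sorbitol could speed the vessels simply by lifting its own inhibition, which is roughly 20% at our starting dose. I will substitute the same amounts of mannitol. That buys only about 20 reliable minutes, so I will equilibrate with glucose alone, then record five minutes of control and fifteen of dilution. High glucose can be a brake too. My first job is therefore to check our levels against about 5 mM, then verify at non-suppressive levels that swapping in mannitol leaves frequency unchanged at constant osmolarity.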